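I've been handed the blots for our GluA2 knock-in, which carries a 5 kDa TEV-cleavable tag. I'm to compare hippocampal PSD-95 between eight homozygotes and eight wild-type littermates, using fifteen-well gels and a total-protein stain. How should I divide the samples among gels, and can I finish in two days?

The schedule depends on whether I'm comparing differently built versions of one molecule, since those needn't give equal signal per copy. Tagged GluA2 can smear and read low at normal abundance, for unknown reasons. Measuring it would mean treating both genotypes with and without TEV and trusting the cleaved lanes, which doubles my samples.

But that problem needs a tag on the protein being measured. My target is PSD-95, which is untagged in all sixteen mice, so digestion has nothing to remove from it.

I'll denature the lysates as usual and run two gels, each with four animals per genotype. I'll normalize to total protein and compare genotypes within gels, counting each mouse once. Two days should do.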